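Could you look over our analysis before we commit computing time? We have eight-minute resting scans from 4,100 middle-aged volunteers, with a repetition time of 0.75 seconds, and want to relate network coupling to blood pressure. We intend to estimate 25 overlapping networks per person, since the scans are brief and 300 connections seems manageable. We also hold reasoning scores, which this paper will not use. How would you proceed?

Budget for 100 and 150 modes as well, using stochastic PROFUMO (sPROFUMO). In cohorts like yours, larger fits give sparser connectivity that agrees far better between people, even with brief scans. At 25 modes, there may be hardly any agreement. The probable reason is that each broad network's distinct signals get squeezed into one time course, generating spurious edges. A larger fit keeps those networks and gives their parts additional, overlapping modes.

1. Prepare the data so that the additions can survive. Include the whole cohort, bring cortex and subcortex to about 5 mm FWHM smoothness, and omit subject-level SVD reduction. Classic PROFUMO can discard all but roughly 40 modes, and the stochastic version alone may not prevent losses.
2. Run all three fits and count the modes that are neither empty nor artefactual, at both group and subject level. Do this before looking at any edges. Subject-to-group map correlations under 0.1 suggest noise, while those over 0.99 suggest a copy of the prior.
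3. Match each larger fit spatially, one to one, to the 25-mode reference. Keep the matched primary modes, the remaining secondary modes, and the edges between them.
4. Estimate partial correlations with Tikhonov regularisation, starting at 0.01. Transform them with atanh and correlate volunteers' upper triangles.
5. Look for merging by weighting the data with a coarse map, reducing to five components through subject and then group PCA, and running temporal ICA on the concatenated series. Most components should match the larger fit best, although it also offers more candidates.
6. Recompute the edges from time courses regressed without the group prior, and confirm that split halves identify individuals. How much agreement comes from shrinkage is unsettled.
7. Select the fit that best predicts reasoning scores under cross-validation. With short scans, 100 may win even if 150 is more consistent. Only then test blood pressure.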